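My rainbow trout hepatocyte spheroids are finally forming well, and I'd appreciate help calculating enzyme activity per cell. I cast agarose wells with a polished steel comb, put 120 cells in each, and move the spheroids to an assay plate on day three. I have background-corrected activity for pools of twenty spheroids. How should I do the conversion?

The usual conversion divides by cells seeded, but that assumes they all joined a spheroid. Withdrawing even a polished comb can tear non-adhesive agarose, leaving crevices that retain cells for days. You could be missing up to half, though that estimate is weakly supported. In a fresh run, count actual delivery and, before harvesting, image several wells per casting from top to bottom. Subtract cells outside the spheroid from cells delivered, multiply the mean by twenty, and divide pooled activity by that. Until then, regard 120 as a maximum.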